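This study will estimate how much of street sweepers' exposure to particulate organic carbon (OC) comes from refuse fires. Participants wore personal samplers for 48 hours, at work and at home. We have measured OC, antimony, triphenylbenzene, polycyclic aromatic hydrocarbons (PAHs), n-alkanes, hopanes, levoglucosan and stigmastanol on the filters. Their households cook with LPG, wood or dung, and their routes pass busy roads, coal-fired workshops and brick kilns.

The natural first choice is to fit only the large sources and trust triphenylbenzene to fix the refuse contribution. However, that contribution also responds to shared PAHs and alkanes. Gas emissions can be very PAH-rich, and a source replacing them needs much more OC to supply the same PAHs. Dropping a gas source worth 1–2% of OC can inflate refuse by roughly one to two thirds with little change in fit. We will therefore proceed as follows.

1. We will include LPG in the base chemical mass balance, substituting a natural gas profile if necessary. Its lack of a unique tracer will not exclude it.

2. We will solve C_i = Σ_j F_ij S_j with uncertainty weighting, where C is marker concentration, F is the marker-to-OC ratio and S is source OC. Fitted species will include triphenylbenzene, PAHs, and odd and even alkanes. Other minor sources will be judged by their share of each marker, F_ij S_j/C_i.

3. We will inspect the modified pseudo-inverse normalized matrix to learn what drives refuse, particularly benzo[ghi]perylene and the C30 and C32 alkanes.

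4. We will check collinearity. If kilns are inseparable from biomass and must be excluded, we will state that their OC may be unapportioned or assigned elsewhere.

5. We will remove LPG alone and compare every source. Local fuel use, residuals, R² and χ² will guide the choice of model. Overpredicted triphenylbenzene will suggest that refuse is absorbing another source, and a smaller unapportioned fraction will not count as improvement.

6. We will exchange refuse and biomass profiles individually, using stigmastanol as evidence of dung. A smoldering profile can nearly double refuse OC, and biomass OC can shift severalfold or more.

7. We will compare logged triphenylbenzene and fine-particle antimony as a qualitative check, expecting only moderate correlation.

8. We will report the base estimate and our own sensitivity range. The sizes above rest on limited evidence and will not serve as corrections.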